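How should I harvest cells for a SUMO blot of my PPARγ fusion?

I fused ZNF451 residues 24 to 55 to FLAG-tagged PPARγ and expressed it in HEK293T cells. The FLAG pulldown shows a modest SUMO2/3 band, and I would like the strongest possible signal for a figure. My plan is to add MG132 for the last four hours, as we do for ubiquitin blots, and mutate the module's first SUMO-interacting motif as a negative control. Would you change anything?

Best answer: Skip the MG132. It can weaken modification driven by this module, probably because blocking the proteasome strands SUMO2/3 on other proteins and leaves less free for your fusion. The evidence is thin and labs report mixed results, so check treated and untreated wells side by side. Divide each pulldown's SUMO2/3 signal by its FLAG signal, and use the drug only if that ratio reproducibly rises.

Also, mutate both SUMO-interacting motifs. A single mutant can look almost dead in vitro yet still modify its target in cells.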